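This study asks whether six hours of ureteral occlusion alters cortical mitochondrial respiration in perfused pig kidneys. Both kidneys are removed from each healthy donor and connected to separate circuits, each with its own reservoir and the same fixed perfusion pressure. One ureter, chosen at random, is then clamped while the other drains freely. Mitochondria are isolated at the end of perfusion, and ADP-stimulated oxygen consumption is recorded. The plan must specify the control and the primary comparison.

Use the freely draining kidney as the control and analyze the differences within donors.

A partner kidney becomes a doubtful reference when obstruction takes place in a living animal. There it assumes extra filtration and shares circulating signals, and after two weeks its mitochondria can be impaired as well. Sham-operated animals are then needed to estimate the effect. Here, clamping begins after the organs are on independent circuits. Neither load nor signals can pass between them, so no additional sham animals are required.

Process each pair together at equal protein concentration. For each donor and substrate, calculate d = clamped − draining. Report the mean difference with its 95% confidence interval, mean(d) ± t × SD(d)/√n, where n is the number of donors and t is the critical value for n − 1 degrees of freedom. Average technical replicates before calculating d.

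Interpret this as the effect of six hours of occlusion during isolated perfusion. An interval that excludes a prespecified meaningful change supports little or no effect under those conditions.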